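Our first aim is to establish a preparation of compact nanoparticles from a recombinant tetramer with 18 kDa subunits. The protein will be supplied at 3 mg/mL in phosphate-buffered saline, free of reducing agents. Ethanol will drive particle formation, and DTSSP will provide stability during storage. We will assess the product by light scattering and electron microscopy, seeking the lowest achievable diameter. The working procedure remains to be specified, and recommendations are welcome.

Review: Premature cleavage of DTSSP would be the standard objection, but your stock contains nothing to reduce it. What the paragraph leaves unsettled is when a reversible process is made irreversible. If that happens while units are still meeting and separating, some that would have separated stay attached, and the assemblies can swell.

Here the units are tetramers and their clusters, crowded by ethanol. DTSSP present at that stage raises diameter in a dose-dependent way, probably by bridging them. A one-pot procedure would thus build excess size into the aim on which your later work rests.

Please specify desolvation without crosslinker, followed by fixation in aqueous buffer. For each 1 mL batch, add 4 mL of absolute ethanol at 1 mL/min and 600 rpm. Recover the particles at 15,000 × g for 15 minutes and redisperse them by sonication in 1 mL of amine-free buffer. Treat with 5 mM DTSSP for one hour at 4 °C, quench with 30 mM Tris, and wash. Report protein recovery, since some unfixed cores redissolve. Only if yours do should DTSSP go in early, at the lowest dose that keeps them intact.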